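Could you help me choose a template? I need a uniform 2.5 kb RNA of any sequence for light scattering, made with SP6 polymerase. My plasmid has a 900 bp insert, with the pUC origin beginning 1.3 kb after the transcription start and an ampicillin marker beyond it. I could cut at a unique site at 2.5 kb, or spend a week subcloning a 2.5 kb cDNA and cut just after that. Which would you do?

The quicker route gets its length from DNA that was built to maintain a plasmid. A polymerase responds to whatever signals such DNA happens to contain, whether or not anyone has marked them on the map.

Your first template would send the enzyme through the pUC origin, where T7 polymerase can stop about half the time, probably at a terminator-like sequence. SP6 is a relative, so I suspect it could stop too, though that needs testing. If it does, RNA of roughly 1.3 to 1.9 kb would contaminate your sample and pull the measured size down.

I would subclone, so that transcription finishes before the origin begins. Cut immediately after the cDNA, and run a small DNase-treated reaction on a denaturing gel, since the cDNA could have stops of its own. If the week matters, try the backbone template on such a gel first, and abandon it if a shorter band maps into the origin.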